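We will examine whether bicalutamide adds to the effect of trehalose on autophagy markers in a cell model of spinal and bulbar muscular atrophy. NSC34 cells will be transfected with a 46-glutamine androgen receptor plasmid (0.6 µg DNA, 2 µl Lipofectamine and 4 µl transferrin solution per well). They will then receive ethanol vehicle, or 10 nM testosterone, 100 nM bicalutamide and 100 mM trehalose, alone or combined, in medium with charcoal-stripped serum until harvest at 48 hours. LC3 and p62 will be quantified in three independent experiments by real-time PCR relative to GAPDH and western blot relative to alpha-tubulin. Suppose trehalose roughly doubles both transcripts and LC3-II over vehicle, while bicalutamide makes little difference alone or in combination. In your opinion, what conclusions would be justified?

Lipofection can itself raise LC3 and p62, but every arm receives it, including vehicle. To hide a drug effect it would have to push the markers near their ceiling, and a doubling with trehalose shows that the baseline leaves room to respond.

Receptor occupancy limits how far the negative result extends. Taking rough affinities of 1 nM for testosterone and 100 nM for bicalutamide, your dose would occupy about half the receptors without testosterone but only about a tenth with it. The testosterone-containing arms therefore do not test full receptor blockade.

LC3-II can also double through faster formation or slower lysosomal removal. The parallel rise in both transcripts argues against simple accumulation alone, although lysosomal stress can induce these genes too.

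You could conclude that trehalose increases LC3 and p62 expression and LC3-II abundance in these cells at 48 hours, and that 100 nM bicalutamide neither appreciably changes these markers nor adds to trehalose's effect. This is consistent with autophagy induction, though claiming increased flux needs a comparison with and without bafilomycin. It would not exclude an effect at higher bicalutamide doses, or a combined benefit on mutant receptor clearance or aggregation, which these markers do not measure.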